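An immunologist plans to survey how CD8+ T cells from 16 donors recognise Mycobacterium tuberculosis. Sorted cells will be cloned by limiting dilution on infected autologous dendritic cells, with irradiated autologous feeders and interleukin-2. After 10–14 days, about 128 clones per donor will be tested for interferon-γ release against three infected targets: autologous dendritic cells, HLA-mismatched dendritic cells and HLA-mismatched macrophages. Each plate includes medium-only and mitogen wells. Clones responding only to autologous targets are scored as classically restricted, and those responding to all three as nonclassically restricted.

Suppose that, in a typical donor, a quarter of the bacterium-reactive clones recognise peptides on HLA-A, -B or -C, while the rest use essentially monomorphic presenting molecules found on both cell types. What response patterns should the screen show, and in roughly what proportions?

A clone recognising peptide on HLA-A, -B or -C needs the appropriate donor allele, which is present on autologous dendritic cells and absent from properly mismatched targets. A clone using an essentially monomorphic molecule finds it on all three targets, since both cell types are stipulated to carry it.

One possible distortion is alloreactivity. A classical clone could cross-react with foreign HLA and respond to both mismatched targets regardless of infection, which medium and mitogen wells would not reveal. However, the clones were raised entirely on autologous cells, so nothing selected for that property, and only roughly 1–10% of T cells respond to a given mismatched donor. Among 32 classical clones, that means about zero to three misassignments, shifting the nonclassical share from 75% to perhaps 78% at most. Even a ten-point shift would require 40% of classical clones to cross-react. Uninfected mismatched targets would be useful for confirming individual clones, but the effect is too small to change the survey's overall reading.

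The screen should therefore show two main patterns. About a quarter of reactive clones should respond only to infected autologous dendritic cells, and about three quarters should respond to all three infected targets. If all 128 clones are bacterium-reactive, that is roughly 32 scored as classical and 96 as nonclassical, with occasional mixed patterns from weak responders. Medium wells should be negative and mitogen wells positive, and clones responding only to mitogen fall outside the denominator.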